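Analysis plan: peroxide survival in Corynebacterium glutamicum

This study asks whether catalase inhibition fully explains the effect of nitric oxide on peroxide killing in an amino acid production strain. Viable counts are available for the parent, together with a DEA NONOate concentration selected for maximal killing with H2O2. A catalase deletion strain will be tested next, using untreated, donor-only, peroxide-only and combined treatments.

The primary comparison will use the lowest donor dose that stops the mutant's oxygen consumption, with roughly bacteriostatic H2O2. The parent's optimum could conceal a second pathway, because sensitization through blocked respiration saturates early and surplus NO can protect. That pattern comes from E. coli and needs checking here.

We will therefore cross several peroxide levels with that donor dose, doses up to fivefold higher, and the parent's optimum. From surviving fractions S, we will calculate I = log10[S(both)/(S(donor) × S(H2O2))]. Negative values indicate sensitization. Reporting no detectable remaining target requires its absence throughout the grid.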